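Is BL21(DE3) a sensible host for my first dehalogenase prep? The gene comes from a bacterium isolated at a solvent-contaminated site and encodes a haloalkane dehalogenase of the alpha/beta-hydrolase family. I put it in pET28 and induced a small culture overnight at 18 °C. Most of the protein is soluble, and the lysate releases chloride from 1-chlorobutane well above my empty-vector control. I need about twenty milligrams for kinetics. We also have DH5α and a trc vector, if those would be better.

Yes, stay with BL21(DE3) and your pET construct.

The dehalogenases for which I would suggest a different starting point are the reductive ones that carry cobalamin and two [4Fe-4S] clusters. They can show very little activity after T7 expression, possibly because synthesis outruns folding and cofactor insertion. For those, trc in DH5α is worth trying, along with a high-copy B12 uptake plasmid.

Yours is an alpha/beta-hydrolase. It displaces the halide using an active-site aspartate and then hydrolyzes the resulting intermediate with water. It has no cobalamin or clusters to acquire, so that reason to change hosts does not arise. Your soluble, active pilot is what a successful expression should look like.

Grow a liter or two under the same conditions, adjusting the volume to your pilot yield. Purify by nickel affinity if you kept the His tag, then exchange into a halide-free buffer so that background chloride does not swamp the assay. You can work in air throughout. Check purity on a gel and measure initial rates against a no-enzyme blank.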